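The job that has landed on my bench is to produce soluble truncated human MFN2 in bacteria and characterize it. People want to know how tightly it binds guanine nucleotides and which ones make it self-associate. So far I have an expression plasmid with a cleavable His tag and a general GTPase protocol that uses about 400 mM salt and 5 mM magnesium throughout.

Both measurements assume that I start with empty monomers, and this protocol won't supply them. MFN2 lets go of GDP slowly and stays paired after hydrolysis, so I'd collect mostly dimers with the host's nucleotide still inside.

The decisive thing is to keep the early buffers very salty and free of magnesium. I'll change both, since it isn't known which matters more.

1. I'll lyse at 4 °C in 50 mM HEPES (pH 7.5), 1 M NaCl and 30 mM imidazole, with PMSF, DNase I and 2.5 mM β-mercaptoethanol.
2. I'll hold NaCl at 1 M on Ni-NTA and elute with 300 mM imidazole.
3. I'll cleave during overnight dialysis in 800 mM NaCl, then remove protease and tag.
4. I'll finally supply magnesium by gel-filtering into 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂.

I'll accept the batch if denatured protein releases no nucleotide by HPLC and untreated protein measures around 50 kDa. As a functional check, 50 µM protein should dimerize with 500 µM GTP after two hours at room temperature, while GDP should leave it monomeric.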